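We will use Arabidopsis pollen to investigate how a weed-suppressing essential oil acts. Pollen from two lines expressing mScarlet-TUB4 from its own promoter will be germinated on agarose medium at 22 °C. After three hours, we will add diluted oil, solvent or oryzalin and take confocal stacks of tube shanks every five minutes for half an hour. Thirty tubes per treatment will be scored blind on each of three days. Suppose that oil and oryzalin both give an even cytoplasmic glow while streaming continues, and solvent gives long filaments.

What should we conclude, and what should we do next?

An even glow is what tagged tubulin should give when microtubules disassemble, and the match to oryzalin makes that the likeliest reading. Streaming runs on actin and needs ATP, so its persistence argues against death or wholesale cytoplasmic collapse. Filaments in the solvent control largely clear the solvent, the tag and repeated illumination of blame, and also argue against much oil vapour reaching the controls. Agreement between two lines makes an insertion effect unlikely.

The oil could affect the image itself. Quenching would dim filaments and background together, however, rather than redistribute the signal. Fluorescence from the oil could mask filaments, but most essential oil constituents absorb little at mScarlet's excitation wavelength, and enough to bury the filaments should be obvious as brightening in the stacks already collected.

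The more serious ambiguity is that oil partitions into membranes. Modest ion leakage or stress signalling could dismantle microtubules without anything binding tubulin. Continued streaming argues against a large, sustained calcium rise, but leaves milder disturbances open. Resembling oryzalin therefore does not establish a shared target, and these images give little basis for choosing between direct and indirect action. Nor do they explain weed suppression, particularly as pollen tubes can keep elongating without microtubules.

I would conclude that the oil causes loss of visible microtubules in living pollen tubes while sparing streaming, and leave the pollen experiment as designed. The next step is a dose series in tubulin-labelled seedling roots, scoring microtubules and elongation together with the same controls. Early microtubule loss at the lowest inhibitory doses, followed by oryzalin-like tip swelling, would justify pursuing the molecular target. If roots stop growing with their arrays intact, the oil probably suppresses weeds another way.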